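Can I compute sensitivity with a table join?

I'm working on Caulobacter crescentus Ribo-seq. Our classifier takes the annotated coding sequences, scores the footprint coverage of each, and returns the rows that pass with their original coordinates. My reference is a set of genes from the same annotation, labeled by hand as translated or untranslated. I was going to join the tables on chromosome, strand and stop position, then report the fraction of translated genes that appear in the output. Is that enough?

Yes, the join is enough for your classifier.

Matching by stop becomes misleading when a program chooses its own ORF boundaries. Ribo-TISH, for example, often reports only a short piece of a bacterial gene, and that piece gets full credit because it ends at the same stop. For such output, you would require around 70% reciprocal overlap and compare loose and strict cutoffs to reveal truncation.

Your classifier returns annotated coding sequences with their coordinates unchanged, and your labels use that same annotation. A matched gene is therefore present at full length, and every overlap cutoff would accept it.

Go ahead and join on chromosome, strand and stop, counting each gene once. Sensitivity is the number of matched translated genes divided by all genes labeled translated. Report specificity too, as the fraction of untranslated genes absent from the output, and leave unlabeled genes out of both figures. The result describes how well you classify annotated genes. It says nothing about start-site accuracy, because you supplied the starts.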